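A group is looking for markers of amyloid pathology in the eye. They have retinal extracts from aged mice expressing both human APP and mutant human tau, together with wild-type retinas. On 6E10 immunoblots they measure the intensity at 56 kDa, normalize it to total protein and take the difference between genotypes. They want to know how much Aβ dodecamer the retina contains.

Write the normalized intensity as S = B + A + T, where B is background common to all genotypes, A depends on human APP, and T depends on human tau.

Wild-type tissue supplies only B, so the difference between genotypes is A + T. Calling this Aβ assumes that T is zero. Yet hippocampus from tau-only mice can give a 6E10 band near 55 kDa, so T could account for the entire difference.

Exposing T requires tissue in which A is zero. Run retina from a tau transgenic lacking human APP, matched for age, extraction and ideally tau variant, on the same gel. Add secondary-only and total human tau blots.

Because T would vary with tau abundance, two rules follow. A blank control supports T being negligible only if it has at least the samples' tau content. A positive control lane cannot be subtracted, because its T differs from theirs, so a primary-dependent band comigrating with tau means withholding the Aβ estimate.

Tau binding is unconfirmed, and the effect is not established in retina. Comparing tau-depleted with mock-depleted extract tests it directly.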